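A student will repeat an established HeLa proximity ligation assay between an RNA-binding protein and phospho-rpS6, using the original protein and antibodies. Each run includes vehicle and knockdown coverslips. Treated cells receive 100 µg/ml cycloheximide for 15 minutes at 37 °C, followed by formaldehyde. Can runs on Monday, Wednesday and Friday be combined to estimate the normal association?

Model answer: Adding something foreign to live cells can provoke a reaction that masks their ordinary activity. Plasmid DNA probably does so in primary vascular cells, arousing defences that suppress the introduced gene. If the inhibitor provoked such a reaction, every run would read low, and averaging would not help.

The exposure has to be harsh enough, though. Emetine, or cycloheximide at 200 µg/ml for an hour, can reduce this signal, probably by altering translation, since the initiation-arrest marker phospho-eIF2α rises. The student's lower dose and shorter time preserve the signal in this system without inducing that marker.

Dose and duration decide the matter, and these are suitable. Run the three days as planned, subtract each day's knockdown background, and combine the three run means as independent replicates.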